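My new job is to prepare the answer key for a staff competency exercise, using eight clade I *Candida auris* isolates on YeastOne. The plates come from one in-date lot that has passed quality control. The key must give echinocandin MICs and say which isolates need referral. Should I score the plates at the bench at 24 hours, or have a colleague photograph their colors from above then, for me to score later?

Degraded drug would be most people's first fear, but the lot has passed its checks.

What I notice is that one route preserves only a proxy for the thing being tested. Evidence that cells are active doesn't establish that they are multiplying freely, since arrested cells can stay busy. If I keep only that evidence, I can't resolve the difference afterwards.

The photographs would capture the dye's response to metabolism, with no dependable view of the well bottoms. Wild-type *C. auris* can make every caspofungin well pink while being inhibited. My key could call such an isolate resistant and penalize anyone who read it properly.

So I'll work at the bench. If the caspofungin row changes color, I'll take the first purple or blue well. If it is all pink, I'll use the magnifying mirror and take the lowest concentration with about 50% less growth than the control. That judgment is subjective, so I'll get a blinded second reading. Micafungin and anidulafungin I'll score by color, and the key will require referral for *FKS1* sequencing whenever either exceeds 0.25 mg/L.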